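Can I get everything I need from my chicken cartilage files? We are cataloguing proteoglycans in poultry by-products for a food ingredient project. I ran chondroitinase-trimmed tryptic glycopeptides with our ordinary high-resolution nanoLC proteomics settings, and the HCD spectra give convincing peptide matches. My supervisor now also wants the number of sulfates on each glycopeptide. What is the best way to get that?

Your positive-mode files should suffice. Sulfate's fragility suggests rerunning in negative mode, but loss appears limited in gentle nanospray and becomes extensive during HCD. Keep the fragments for peptide identification and count from MS1.

Subtract the peptide, adducts, other modifications and 993.2809 from the neutral monoisotopic precursor mass. Fit what remains as 379.1115 per additional disaccharide plus 79.9568 per sulfate, using whole numbers and a 10 ppm precursor tolerance.

This rests on one instrument setup, so overlay traces one sulfate apart. If strong lighter peaks exactly shadow heavier ones, report minimum counts and soften the source.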